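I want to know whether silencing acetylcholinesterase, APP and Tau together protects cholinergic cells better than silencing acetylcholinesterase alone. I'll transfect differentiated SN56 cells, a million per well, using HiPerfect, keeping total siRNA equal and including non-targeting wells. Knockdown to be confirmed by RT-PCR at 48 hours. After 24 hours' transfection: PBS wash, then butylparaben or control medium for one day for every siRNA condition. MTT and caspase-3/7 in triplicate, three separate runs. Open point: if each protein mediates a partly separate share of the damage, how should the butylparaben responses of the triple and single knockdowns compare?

The triple knockdown should protect better than acetylcholinesterase knockdown alone. Butylparaben should cause the largest fall in MTT signal and rise in caspase-3/7 in non-targeting wells, intermediate changes in the single knockdown, and the smallest changes in the triple.

Silencing acetylcholinesterase removes only the damage that depends on that protein. If APP and Tau each carry a partly separate share, silencing them removes some of what remains. The overlapping portion can only be removed once, so the combined benefit should be less than the sum of the three individual benefits. Rescue will probably be incomplete, because some protein survives knockdown and butylparaben may also act through other routes.

Could silencing three genes alter survival by itself and either hide or imitate protection? It would mislead me if I compared only the butylparaben-treated wells. However, every siRNA condition has its own control-medium wells, so any baseline change is measured and can be allowed for. Equal total siRNA also keeps the transfection burden comparable. The knockdown would have to kill so many cells that little signal remained for butylparaben to change, which is unlikely over two days of partial silencing and would be obvious in those controls.

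For each run, I'll average the triplicates and express the butylparaben response relative to control medium with the same siRNA. I'll then compare those responses across the three independent runs, testing the interaction between siRNA and treatment. The 48-hour RT-PCR coincides with the end of exposure and will show whether acetylcholinesterase silencing is comparable in the single and triple conditions.

The size of the advantage depends on how much damage APP and Tau carry independently, but the expected order of protection is triple, then single, then non-targeting, with more MTT signal retained and less caspase activation in the triple knockdown.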